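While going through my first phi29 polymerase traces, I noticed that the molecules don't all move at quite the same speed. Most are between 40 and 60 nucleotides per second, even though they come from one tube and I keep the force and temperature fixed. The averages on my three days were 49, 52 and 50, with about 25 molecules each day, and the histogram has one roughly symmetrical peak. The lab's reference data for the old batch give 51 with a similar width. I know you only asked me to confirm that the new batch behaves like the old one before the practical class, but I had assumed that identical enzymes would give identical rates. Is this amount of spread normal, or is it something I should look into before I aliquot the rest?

Yes, that spread is normal, and you can go ahead and aliquot. Your daily means of 49, 52 and 50 sit right around the reference value of 51, and the width matches too. With a standard deviation of roughly 7 to 10 nucleotides per second and 25 molecules, each daily mean is uncertain by about 1.5 to 2, so those differences are what sampling alone would give.

Identical enzymes give different measured rates for three main reasons:

1. Each step takes a random time. The enzyme waits for a nucleotide and occasionally pauses, so even the same molecule would give a different average on a second run, especially over a short trace.

2. The measurement adds scatter. Brownian motion, drift and your choice of fitting interval all affect the slope, and the actual force can differ slightly between tethers at the same setting.

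3. The molecules can really differ a little. Proteins with the same sequence can adopt slightly different conformations, although your histogram alone cannot tell you whether that contributes here.

What would have deserved a closer look is a consistently shifted mean, a second slow peak or a much wider distribution than the old batch gave. You have none of these, and about 75 molecules over three days is plenty for this comparison.

Make aliquots sized for one class session, keep them cold while you work, and store them as you did the old batch. Record the batch number, force, temperature, pooled mean, standard deviation and number of molecules for whoever checks the next one. Save the histogram for the practical as well, because students who measure 42 and 58 on neighbouring molecules will probably ask the same question.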